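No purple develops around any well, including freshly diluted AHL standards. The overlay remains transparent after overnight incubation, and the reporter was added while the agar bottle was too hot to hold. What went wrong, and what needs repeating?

The hot agar almost certainly killed the reporter. A live lawn turns the overlay cloudy even without AHL, so a transparent overlay means it never grew. These plates say nothing about your samples, and all the overlays from that bottle need repeating, including the controls.

- Grow a fresh overnight reporter culture, in LB at 28 to 30°C if it is CV026.
- Hold the melted soft agar in a 45°C water bath for at least 30 minutes, or longer for a large bottle. Dispensing 5 mL portions into warm tubes makes the temperature easier to control.
- Add about 50 µL of culture per 5 mL, mix gently and pour immediately.
- Load the samples, a fresh standard and a solvent blank, then incubate at 28°C for 24 hours. Expect a cloudy cream lawn with purple around the standard.

You can reuse extracts or cell-free supernatants that were promptly frozen. Repeat the upstream incubation only if none remain or aqueous samples sat out, since AHL can hydrolyse during storage.

Streak a little of the reporter on plain LB agar when you pour. If the overlay stays clear again but the streak grows, check the agar temperature, recipe and any antibiotic, or spread the reporter over a set plate instead. If neither grows, restart from the frozen stock.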